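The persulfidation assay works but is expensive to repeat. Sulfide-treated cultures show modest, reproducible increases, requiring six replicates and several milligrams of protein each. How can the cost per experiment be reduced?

My best bet is to multiplex with TMT and scale down the enrichment, keeping all six biological replicates because the effect is modest. Assuming a mass spectrometry readout, six treated and six control samples fit in one 16-plex. Label after enrichment, when there is so little peptide that a small fraction of a vial per channel is enough. Pooling boosts the signal and cuts instrument time, although ratio compression can shrink small changes, so use SPS-MS3 if available.

First, split one treated and one control lysate into 2, 1, 0.5 and 0.25 mg inputs. Scale the beads and probe with the protein while keeping reagent concentrations constant, and use low-bind tubes. Choose the smallest input that preserves your known increases and precision. Removing free biotin reagent thoroughly also saves money, because it consumes streptavidin capacity.

If you only need a few established sites, PRM on short gradients is usually cheaper and needs less material. For broad coverage where instrument time is cheap, label-free DIA avoids the tag cost. If one or two proteins answer the question, use a pull-down and western blot.

Finally, compare repeat preparations of one lysate with your variation between cultures. If preparation dominates, tighter handling and paired processing may justify fewer replicates. Fresh sulfide stock and consistent harvest timing cost almost nothing and help protect the effect. If you are mapping susceptible sites and sulfide itself is not the subject, a polysulfide such as Na₂S₄ modifies thiols directly and may give a larger effect that needs fewer replicates. Responses to sulfide vary between labs, so compare the two in your cells before switching.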